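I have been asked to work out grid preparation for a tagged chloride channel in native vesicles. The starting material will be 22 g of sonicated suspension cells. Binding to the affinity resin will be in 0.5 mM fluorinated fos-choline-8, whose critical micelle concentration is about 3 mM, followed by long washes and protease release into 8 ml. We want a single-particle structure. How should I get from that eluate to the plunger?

The obvious fear is that the surfactant will dissolve the membranes, but at a sixth of its critical micelle concentration that is unlikely.

More interesting is that nothing so far separates the large objects I want from small ones released alongside them. An image records everything in the beam's path, and minor components can obscure a target without ever showing up as particles. Removing water doesn't help, because anything the concentrator retains gets richer too.

My 8 ml will contain protease, and probably stray cell proteins and membrane scraps. If I simply shrink it, I risk faint channels and poor alignments, and I might blame a perfectly good construct.

Vesicles from cells can give poor images even after thorough affinity washing, so I will put them through a sizing column. They will mostly emerge together in the void, which is fine, since I only need the smaller material to lag behind. That is probably why the step can improve contrast and distribution so much, though the evidence is thin.

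Working at 4 °C, I will concentrate to 0.5 ml in a 100 kDa filter, spin for 2 minutes at 10,000g, and load a Superose 6 Increase 10/300 equilibrated in elution buffer. I will collect the void at around 8.5–9 ml, bring it to about 30 µl and make grids straight away.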